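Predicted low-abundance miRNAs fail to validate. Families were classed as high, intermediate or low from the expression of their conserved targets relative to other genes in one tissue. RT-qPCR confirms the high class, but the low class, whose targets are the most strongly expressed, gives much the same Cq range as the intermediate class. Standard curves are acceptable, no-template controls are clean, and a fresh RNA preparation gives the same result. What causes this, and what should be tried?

The likeliest cause is that the prediction works in only one direction, and your qPCR is probably right. An abundant miRNA can leave its targets detectably low, but below the level needed for appreciable repression, modest expression and absence look alike. Absence doesn't push targets above other genes. Their high expression more likely reflects transcription and the kinds of genes they are, so expect similar Cqs in your low and intermediate classes, though a small difference is possible.

I would proceed in this order:

1. Plot Cq against the continuous target score, and compare each outer class separately with the intermediate one, since the high class alone can produce an overall correlation. A relationship confined to the high class, with a plateau across the rest, supports this explanation. In that case, merge the other two classes as "no evidence of activity" and keep the validated high calls.

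2. Check for target set bias. Highly expressed target sets tend to have long, GC-poor 3′ UTRs, although that may not be why they are high. Rescore each family against random gene sets matched for UTR length, GC content and conservation, and score a few unrelated tissues from public data. Families called low everywhere are probably reporting properties of their targets. Scoring each gene relative to its own expression across tissues removes much of this bias, though it still won't establish absence.

3. Check for an assay floor if both classes sit at late Cqs, around 33 or beyond. Clean no-template controls don't exclude background from the RNA or cross-reaction with related miRNAs. Run no-RT controls and RNA known to lack the miRNA. If those give similar Cqs, treat the results as undetected or use a more specific assay. If your Cqs are in the twenties, a floor is unlikely.

If you need to identify low or absent miRNAs, measure them directly. Look for published small RNA data from your tissue, or sequence three biological replicates at 5 to 10 million reads each. Sum the counts across each seed family, shortlist those below about 1 read per million, and confirm them by qPCR beside a tissue that expresses them. Further RNA preparations for the current list are unlikely to help.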